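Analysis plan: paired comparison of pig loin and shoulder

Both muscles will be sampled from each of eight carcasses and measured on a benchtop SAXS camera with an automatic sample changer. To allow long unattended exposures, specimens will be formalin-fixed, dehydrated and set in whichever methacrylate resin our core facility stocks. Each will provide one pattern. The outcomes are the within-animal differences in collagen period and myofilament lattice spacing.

Preparation will be validated before study specimens are processed. One spare muscle will supply three pieces containing visible connective tissue: untreated, removed immediately before resin, and completely embedded. All will be measured across a broad q range at the study thickness and exposure.

Neither mechanical toughness nor survival in ethanol predicts which peaks will remain. Limited evidence from bovine muscle shows that one methacrylate, Technovit 9100, eliminates collagen's D-period peaks while retaining broadened myofibril peaks near 1.4 times native q. The behaviour of other methacrylates is not established, so ours must be checked directly.

Summed meridional and equatorial profiles will be inspected before any automated fitting. The equatorial pair will be fitted with two Gaussians, checked for a position ratio near √3, and converted using d = 2π/q. Resin values will be reported as altered by processing. Undetected collagen peaks will be recorded as an unmeasurable period, without implying collagen loss.

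We will adopt the resin only if both signals remain with acceptable shifts. Otherwise, specimens will be refrigerated in formalin and measured unembedded in sealed cells within 72 hours.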